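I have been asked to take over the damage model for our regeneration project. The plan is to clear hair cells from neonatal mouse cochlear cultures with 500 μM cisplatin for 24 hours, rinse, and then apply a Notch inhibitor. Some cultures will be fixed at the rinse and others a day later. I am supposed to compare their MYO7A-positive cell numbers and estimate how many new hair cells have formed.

A quick subtraction would credit the inhibitor with making cells that never left. This much cisplatin can nearly erase MYO7A staining in intact hair cells, probably through stalled translation, and one drug-free day brings most of it back.

I therefore need a baseline that ignores MYO7A brightness. At both times, I will add phalloidin and Hoechst and count bundles or cuticular plates with unfragmented nuclei underneath. I also need rinsed cultures without inhibitor. If their MYO7A counts climb while structural counts stay level, I am watching old cells regain their label.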